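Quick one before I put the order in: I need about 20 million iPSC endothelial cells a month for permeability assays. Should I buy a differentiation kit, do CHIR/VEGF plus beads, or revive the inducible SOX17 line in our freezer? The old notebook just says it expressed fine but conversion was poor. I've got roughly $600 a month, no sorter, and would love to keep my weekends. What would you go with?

I'd go with CHIR/VEGF plus CD144 beads, making large batches and freezing them. That should fit $600 a month once you have a magnet, though price the VEGF first. This schedule keeps weekends free:

- On Thursday, seed about 40,000 cells/cm² on Matrigel with 10 µM Y-27632.
- On Friday, switch to a generous volume of N2B27 with 6 to 8 µM CHIR and 25 ng/mL BMP4.
- On Monday and Tuesday, feed StemPro-34 with 200 ng/mL VEGF and 2 µM forskolin.
- On Wednesday, bead select and plate on fibronectin in EGM-2 with 10 µM SB431542. Expand once and freeze.

Titrate CHIR in a six-well plate first, then try two or three T75s and scale to your yield. Use cells by passage three or four, and check each batch's barrier and thrombin response. A kit is the fallback if your line stays below about 20% CD144 positive, but it will strain your budget.

The SOX17 line deserves one side plate, since SOX17 can express well yet convert poorly in cells left unpassaged. Give at least 500 ng/mL dox for five days. On day two, replate with Accutase at about 18,000 cells/cm² on laminin-511 with 5 µM Y-27632, keeping undisturbed wells alongside. Compare with and without 25 ng/mL FGF2 from then, mainly to bring up CD31. Base medium may matter too, so try both Advanced and plain DMEM/F12. Stain for CD144 and CD31 around day five. If that works and the yield and barrier hold, it could become your cheapest route.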